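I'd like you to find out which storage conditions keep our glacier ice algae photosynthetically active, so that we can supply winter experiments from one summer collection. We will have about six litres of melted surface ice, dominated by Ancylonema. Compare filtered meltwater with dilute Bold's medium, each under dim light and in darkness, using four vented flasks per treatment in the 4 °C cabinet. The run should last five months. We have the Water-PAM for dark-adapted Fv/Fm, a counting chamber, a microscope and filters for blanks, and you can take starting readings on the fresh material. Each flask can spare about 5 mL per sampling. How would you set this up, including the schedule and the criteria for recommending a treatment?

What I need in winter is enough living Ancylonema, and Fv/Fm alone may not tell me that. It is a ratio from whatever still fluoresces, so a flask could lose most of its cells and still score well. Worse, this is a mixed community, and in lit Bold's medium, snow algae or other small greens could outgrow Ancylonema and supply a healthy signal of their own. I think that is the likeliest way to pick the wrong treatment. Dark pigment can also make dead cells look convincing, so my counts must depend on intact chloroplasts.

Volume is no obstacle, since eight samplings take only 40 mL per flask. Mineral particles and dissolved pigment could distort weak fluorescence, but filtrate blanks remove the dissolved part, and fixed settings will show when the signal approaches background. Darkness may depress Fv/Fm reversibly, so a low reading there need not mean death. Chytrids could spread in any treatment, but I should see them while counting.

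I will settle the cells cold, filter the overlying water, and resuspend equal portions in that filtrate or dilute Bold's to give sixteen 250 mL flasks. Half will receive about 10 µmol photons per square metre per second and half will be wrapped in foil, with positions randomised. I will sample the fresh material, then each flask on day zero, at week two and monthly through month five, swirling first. Before choosing the readings, I should ask whether a flask could pass them all without photosynthesising. Counts show that cells are structurally intact, and Fv/Fm shows that photosystem II can handle one flash after darkness. Neither tests the downstream steps needed to keep electrons moving in steady light, so stored cells could plausibly lose that capacity and still score well. I cannot predict whether they will, but the Water-PAM can test it without using more sample.

Each 5 mL will therefore get thirty minutes of cold darkness, an Fv/Fm reading and a rapid light curve reaching irradiances that saturate the fresh material. At each step I will calculate relative electron transport as 0.5 times effective yield times irradiance. Separate counts of intact Ancylonema and other algae will guard against replacement. I will recommend the Ancylonema-dominated treatment that best preserves its starting maximum rate, provided transport is measurable in at least three flasks. Where only Fv/Fm persists, I will report activity as undetected, without declaring the cells dead.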